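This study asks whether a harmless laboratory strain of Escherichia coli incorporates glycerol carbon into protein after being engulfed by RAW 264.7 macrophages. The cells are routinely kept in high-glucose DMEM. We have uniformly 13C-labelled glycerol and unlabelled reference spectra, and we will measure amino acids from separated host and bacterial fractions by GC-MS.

We will establish tracer delivery before interpreting any negative result. In Listeria-infected J774A.1 cells, even 2.5 mM glucose can abolish labelling from glycerol although cultures remain healthy. That evidence is narrow, so we will pilot our system with and without glucose. Cells will be grown with glucose, washed when bacteria are added, and given 20 mM labelled glycerol for only about six hours, with viability checked. If glucose suppresses labelling, the main experiment will omit it during that window. Runs with neither fraction labelled will be classed as uninformative.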